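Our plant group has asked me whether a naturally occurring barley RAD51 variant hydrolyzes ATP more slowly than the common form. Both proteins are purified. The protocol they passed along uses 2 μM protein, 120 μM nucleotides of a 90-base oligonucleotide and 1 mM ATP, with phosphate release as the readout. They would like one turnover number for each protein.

That recipe works out to 60 nucleotides per protomer, twenty times what a filament needs. Human RAD51 slows once long ssDNA exceeds its optimum, enough that a variant with little more than half its activity can appear equal. I don't know whether barley protein on an oligonucleotide does this. It may just level off, so I need to see the curve.

I'll keep both proteins at 2 μM and try 0, 2, 4, 6, 8, 12, 20 and 60 μM nucleotides, plus their 120, with ATP unchanged. If both curves hold at their maxima through 120, their recipe stands. If either turns downward, I'll compare maxima and note where they occur.

A smaller maximum at the same DNA concentration would point away from poor binding. One displaced toward more DNA would send me to verify protein concentrations and assay binding, and the group would get complete curves.

Given a common optimum, I'll run triplicates there at 5 μM to 1 mM ATP and fit kcat and Km, reporting the DNA-free rates alongside.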